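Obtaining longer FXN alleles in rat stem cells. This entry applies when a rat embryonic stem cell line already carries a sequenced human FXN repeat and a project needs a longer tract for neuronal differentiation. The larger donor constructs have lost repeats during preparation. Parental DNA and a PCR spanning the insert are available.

Most people would first try a flank-sparing nickase, but nicks may leave FXN unexpanded.

1. Electroporate wild-type Cas9 ribonucleoprotein cutting once, about 15 bp from the tract, because an adjacent double-strand break can lengthen it.
2. Pilot a nickase alongside, because the limited evidence comes from mouse cells, labs report mixed outcomes, and rats may differ.
3. Size 200–300 cut clones against the parent, because only a few percent are likely to expand, while most stay unchanged.
4. Verify larger products by long reads, because PCR alone cannot establish repeat purity.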